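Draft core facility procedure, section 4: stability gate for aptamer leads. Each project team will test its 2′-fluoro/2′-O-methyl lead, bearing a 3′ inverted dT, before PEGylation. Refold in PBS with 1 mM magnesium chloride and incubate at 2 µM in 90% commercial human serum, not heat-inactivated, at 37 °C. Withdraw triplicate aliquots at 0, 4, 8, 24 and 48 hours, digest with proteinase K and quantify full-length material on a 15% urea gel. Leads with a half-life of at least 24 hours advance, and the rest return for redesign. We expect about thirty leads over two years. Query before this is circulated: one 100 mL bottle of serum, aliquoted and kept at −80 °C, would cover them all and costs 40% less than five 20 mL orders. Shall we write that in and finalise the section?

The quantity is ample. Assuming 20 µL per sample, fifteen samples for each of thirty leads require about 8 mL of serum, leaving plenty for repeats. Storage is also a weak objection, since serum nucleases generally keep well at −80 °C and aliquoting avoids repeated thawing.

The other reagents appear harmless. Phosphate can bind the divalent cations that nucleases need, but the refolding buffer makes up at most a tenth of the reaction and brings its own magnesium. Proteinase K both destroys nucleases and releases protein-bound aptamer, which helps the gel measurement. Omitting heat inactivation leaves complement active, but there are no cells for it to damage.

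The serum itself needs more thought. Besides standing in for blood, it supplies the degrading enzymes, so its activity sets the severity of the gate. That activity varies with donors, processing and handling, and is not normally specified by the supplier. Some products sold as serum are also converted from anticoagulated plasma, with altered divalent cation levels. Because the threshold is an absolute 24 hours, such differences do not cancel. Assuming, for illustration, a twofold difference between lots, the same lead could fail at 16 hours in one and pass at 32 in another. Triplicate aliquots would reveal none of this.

Whether any one bottle can stand for human serum depends on how wide the real spread is. If it were narrow, a typical lot would serve. If it were wide, even a pooled lot would conceal how a lead behaves at the extremes. The draft cannot supply that number, which is known only from limited experimental evidence on these molecules. Their half-lives can differ more than tenfold between human sera, and even the oligonucleotide of an approved drug can survive a day in one and be half gone within an hour in another. A fixed 24-hour gate could therefore be decided by the purchase.

The section should not be finalised around one bottle. It should specify at least three independent sera, not heat-inactivated, stored separately as single-use aliquots. Unconjugated pegaptanib oligonucleotide should be run in each first, which will reveal their spread, and then alongside every lead. Samples at 5, 15 and 30 minutes and at 1 and 2 hours are needed to measure fast decay.

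As a working rule, a lead should advance if it matches or outlasts that benchmark in the most reactive serum and survives long enough for its intended use in the others. Close calls should be repeated independently before a lead is returned for redesign.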